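How can something be delivered without ever building up? I've been reading about yeast DNA repair, where fresh packaging proteins carry an acetyl mark. Its level at the break can stay flat, probably because enzymes strip it quickly, and inhibiting them reveals a brief rise. Evidently, changing removal alone can change what looks like delivery.

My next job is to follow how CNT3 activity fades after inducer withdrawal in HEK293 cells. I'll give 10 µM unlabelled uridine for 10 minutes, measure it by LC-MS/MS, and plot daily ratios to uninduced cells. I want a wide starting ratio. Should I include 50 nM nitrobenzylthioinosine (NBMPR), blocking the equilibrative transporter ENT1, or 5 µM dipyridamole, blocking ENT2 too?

I'd likewise be reading delivery from a level while inhibiting removal, which lets material linger. Uridine is my mark, and the equilibrative transporters are my erasers. The difference is that the yeast workers want the buildup, whereas mine could occur in the controls and squeeze my range. Such trapping is plausible but untested.

I'll take NBMPR. With uridine it keeps controls low and gives a ratio above twenty. Dipyridamole doubles the induced signal, but its nearly fourfold rise in controls leaves about nine. Before the time course, I'll measure ratios with each and with neither, including substrate-free blanks for all three. If I switch substrate I'll redo that comparison, because gemcitabine does best with dipyridamole.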